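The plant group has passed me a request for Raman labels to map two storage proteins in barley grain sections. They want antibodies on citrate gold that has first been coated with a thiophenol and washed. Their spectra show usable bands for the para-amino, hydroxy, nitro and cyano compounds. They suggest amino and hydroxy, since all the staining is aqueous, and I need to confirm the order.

I need coatings that preserve the gold's negative charge as citrate is displaced, and liking water does not ensure that. The useful predictor is the Hammett constant σp, with strongly positive values safest. Amino (−0.66) and hydroxy (−0.37) are electron donors, so I would expect black sediment. Nitro (0.78) and cyano (0.66) withdraw electrons, and their bands are also distinct, so I will order those. The ranking is no guarantee for our colloid, so after spinning and resuspending I will compare absorbance with uncoated gold given the same treatment.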